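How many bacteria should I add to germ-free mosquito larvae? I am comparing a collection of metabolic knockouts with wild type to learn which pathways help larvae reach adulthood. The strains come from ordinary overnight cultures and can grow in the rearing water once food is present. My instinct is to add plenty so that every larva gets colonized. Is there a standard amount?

Larvae digest bacteria, so whatever you inoculate is also food. At around 10⁸ CFU/mL, nutrients carried in from rich medium probably stand in for what a mutant cannot provide, and a substantial defect can vanish altogether.

Use roughly 10³ CFU/mL for the whole collection, letting each population grow on the larval diet. That figure rests on little evidence, so titrate wild type at 10³, 10⁴, 10⁶ and 10⁸ with uninoculated controls, then pick the smallest dependable dose. Wash the cells, dilute serially, plate what you deliver and feed all groups equally.

Your colonization worry is best settled by measurement. Follow CFU in the water and in washed larvae through the fourth instar. If bacteria are as plentiful as wild type but development suffers, suspect the pathway and complement the gene. If bacteria are scarce, you cannot yet tell, so try doses in between.

Keep 10⁸ as a second condition, either alongside or later on your hits, to see whether extra biomass restores development. Success at that dose alone never shows that a pathway is unnecessary.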